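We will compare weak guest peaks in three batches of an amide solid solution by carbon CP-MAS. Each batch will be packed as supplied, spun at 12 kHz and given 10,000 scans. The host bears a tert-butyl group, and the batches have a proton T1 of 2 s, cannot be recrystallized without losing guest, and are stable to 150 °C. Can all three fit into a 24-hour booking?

Frictional heating is the obvious concern, but spinning at this rate leaves the powder far below 150 °C.

The schedule rests on repeating a weak measurement thousands of times, which becomes impractical whenever recovery between repetitions is slow. In rigid amides with a proton T1 near 1000 s, that is a reason to mill the powder dry with about 1.6 mol% CuCl2, which can bring T1 to around 1 s without recrystallization.

That difficulty requires protons with no efficient way to relax. Rotating methyl groups provide one here, and T1 is already 2 s. The batches can run untreated, and they will fit.

1. Pack the first batch, tune the probe and set the cross-polarization match.
2. Set the recycle delay to 2.6 s, or 1.3 times T1.
3. Collect 10,000 scans, allowing about 7.3 hours.
4. Repeat for the other batches, using the two spare hours for setup and rotor changes.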